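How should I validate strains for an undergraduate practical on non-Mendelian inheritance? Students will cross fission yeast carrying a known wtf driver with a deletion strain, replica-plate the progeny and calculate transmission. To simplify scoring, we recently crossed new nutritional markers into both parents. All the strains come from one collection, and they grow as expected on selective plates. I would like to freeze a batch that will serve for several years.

Sequence the driver and its closest paralogs in the two finished parents before you freeze them. The crosses that introduced your markers were also opportunities for gene conversion, which can copy driver sequence into a paralog and make it an effective antidote. Selective plates cannot reveal that. If both parents inherited such a suppressor, your class could see ordinary Mendelian ratios from a working driver.

Choose candidates by protein similarity to the driver's poison. Favor antidote-only genes, which lack the short poison transcript or its start codon near exon 2, and keep near matches on the list. Place primers in unique flanking DNA and Sanger-sequence each whole gene. Align the reads against the reference, the other parent and the driver. Pay particular attention to the last exon, the C-terminal residues and the repeats, because a single seven-residue repeat can decide suppression.

If you find a suspect, use another verified stock or delete that locus in both parents, then compare transmission with and without it. The frequency of these conversions is unknown, so your own sequences and pilot cross are the best assurance.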